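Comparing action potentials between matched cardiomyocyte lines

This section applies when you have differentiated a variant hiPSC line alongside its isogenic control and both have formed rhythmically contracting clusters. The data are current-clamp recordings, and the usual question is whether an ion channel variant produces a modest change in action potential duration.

1. Register spontaneous and paced APD90 as joint endpoints, corrected for multiplicity. Pacing standardises rate but can mask differences, probably by forestalling late-diastolic voltage drift.
2. Start with 1–2 minutes of unstimulated recording. Omit holding current, which would shift the voltages of interest.
3. Stimulate at 1 Hz until APD is steady, then more slowly if feasible. Low rates keep long-APD clusters in the sample. If intrinsic beats intrude, use the lowest rate both lines obey.
4. Accompany faster rates with capture fractions, since the remaining clusters are biased towards short APDs.
5. Average a minimum of ten consecutive stable beats in each mode. Include APD20, upstroke velocity and take-off potential, because these can expose a diastolic effect that the most negative voltage misses.
6. Review cycle lengths. Slow beating itself prolongs APD, so match them when the longer-APD line is slower.
7. Verify a suspected diastolic effect by checking that pacing removes the take-off difference and by measuring hERG deactivation. The underlying evidence is sparse and may not extend to quiescent cells.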